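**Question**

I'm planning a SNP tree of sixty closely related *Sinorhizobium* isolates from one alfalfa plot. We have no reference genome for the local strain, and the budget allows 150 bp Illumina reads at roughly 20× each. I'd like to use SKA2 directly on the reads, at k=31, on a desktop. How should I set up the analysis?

**Best answer**

The missing reference may alarm people, but SKA2 doesn't need one.

Look instead at where data get discarded unseen. An inflexible quality rule removes good material that doesn't resemble the usual good material. Root DNA suffers this when it's thrown out for poor absorbance ratios, although it may amplify perfectly well.

Your good but unpromising material is correct k-mers that happen to be read only three or four times. SKA2's default demands five, and a filtered alignment needs each site to pass in most isolates. At 20×, expect over half the real SNPs to vanish, shortening branches and merging distinct lineages.

Choose the minimum from your own counts. Run `ska cov` at k=31, including your lowest-depth isolates, and examine the fit and the valley between errors and true k-mers. Then run `ska build` with that `--min-count`, probably 3. Check the `ska nk` totals against genome size, and report both depth and threshold. Allow for about 10% of SNPs still being missed, treating that as a rough, simulation-based figure.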